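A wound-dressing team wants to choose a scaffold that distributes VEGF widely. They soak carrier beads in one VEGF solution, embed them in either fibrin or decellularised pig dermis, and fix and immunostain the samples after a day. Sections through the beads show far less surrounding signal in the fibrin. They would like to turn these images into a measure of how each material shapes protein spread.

Protein found at distance d and time T left the bead at various earlier times. If transport is approximately linear,

I(d,T) = ∫₀ᵀ q(t) G(d,T−t) dt,

where q is the release rate and G describes spreading and loss in the scaffold. Comparing endpoints credits every difference to G. Yet a bead holds a finite store, and its surroundings can hasten release or degradation, changing q. Generous early spread can thus end in a faint profile.

It follows that the source needs its own measurement over time. Fix parallel samples at, say, one, four and twenty-four hours. Read a narrow, unsaturated band just inside each bead's edge with common settings, then scaffold rings separately, subtracting blank-bead backgrounds. Compare beads first. Compare profile areas and slopes only over the period when bead signals match, and report any later depletion.

The integral also shows why dividing by final bead intensity falls short: one value cannot represent a history. Depletion in these materials is not a given, so let the bead readings establish the usable period.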